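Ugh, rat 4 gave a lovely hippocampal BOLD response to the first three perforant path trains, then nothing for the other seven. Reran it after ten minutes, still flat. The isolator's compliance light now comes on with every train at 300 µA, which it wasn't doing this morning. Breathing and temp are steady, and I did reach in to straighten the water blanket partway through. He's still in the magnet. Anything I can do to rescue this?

Your best bet is a lead loosened when you moved the blanket. The compliance light means the isolator can't drive 300 µA through the circuit, so he's probably getting little or no current. Turning it up won't help.

With the output off, work from the outside in:

- Put a 10 kΩ resistor across the isolator and run a train. If the light still comes on, replace or recharge the batteries.
- If that passes, reseat every connection, including the filter panel and head connector. Slide the cradle out if needed, marking its position first.
- If the light persists, put the resistor at the animal end of the cable. A light there means a broken cable, so swap it. No light points to the implant or its return, so check any separate return wire has good, moist contact.

Once the light stays off, tape down a slack loop of cable and try one train, repeating the localiser and shim if you moved him. If BOLD is still flat, take a quick anatomical to see whether the electrode shifted.

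If one contact of a bipolar electrode has failed, try the other against a subcutaneous return, and analyse those runs separately. Otherwise, call it a day and keep the first three trains, logging the rest as stimulation failures.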